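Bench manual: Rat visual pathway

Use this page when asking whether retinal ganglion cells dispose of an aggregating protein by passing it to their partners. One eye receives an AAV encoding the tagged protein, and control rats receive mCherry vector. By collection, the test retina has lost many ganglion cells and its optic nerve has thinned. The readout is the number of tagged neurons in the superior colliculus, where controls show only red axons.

1. Suspect vector transfer first. Degenerating retinal terminals may release AAV, letting collicular neurons manufacture the protein.

2. Do not count clean mCherry controls toward protein transfer at any dose, since their axons survived.

3. Add rats given mCherry plus the damaging vector, matching the controls' capsid, promoter, interval and total particles. Red collicular neurons only in these rats indicate nonspecific spread.

4. Look for transgene RNA in situ and vector genomes in isolated collicular neurons, because vector release remains an inference. Protein without either supports true transfer.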